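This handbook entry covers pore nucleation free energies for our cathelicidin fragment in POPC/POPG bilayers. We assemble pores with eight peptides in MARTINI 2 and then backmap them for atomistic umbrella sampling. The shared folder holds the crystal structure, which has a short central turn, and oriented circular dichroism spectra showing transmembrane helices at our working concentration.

Assign the whole peptide as helical in MARTINI 2.

1. Override the crystal's turn, because the spectra support spanning helices. A hinge can trap U shapes that survive backmapping and add tens of kJ/mol.
2. Leave the atomistic peptide unrestrained so that it can still bend.
3. Count spanning and U-shaped copies before and after conversion, because trapped systems also look converged.
4. When resources allow, run and separately report a hinged comparison, since support for this default is thin and other labs' findings vary.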